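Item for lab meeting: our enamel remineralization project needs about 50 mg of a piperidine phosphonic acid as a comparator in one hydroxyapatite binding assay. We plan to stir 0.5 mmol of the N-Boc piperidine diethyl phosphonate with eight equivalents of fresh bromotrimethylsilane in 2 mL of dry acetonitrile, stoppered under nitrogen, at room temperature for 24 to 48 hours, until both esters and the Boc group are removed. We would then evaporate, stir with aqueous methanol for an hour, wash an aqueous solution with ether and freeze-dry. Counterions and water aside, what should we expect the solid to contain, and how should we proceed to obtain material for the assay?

Eight equivalents of bromotrimethylsilane should cover both esters and the Boc group, and aqueous methanol will readily hydrolyze the silyl esters. Half a millimole gives about 80 mg of the parent acid in theory, so the scale is adequate. I am more concerned about where the cleaved groups go.

The tert-butyl group should leave as the bromide or isobutene, both volatile. Any N-tert-butylacetamide formed from the solvent should be minor. The esters, however, release 1 mmol of bromoethane, which the stopper retains at about 0.5 M in a good substitution solvent. I would be unmasking a piperidine in that solution over one or two days.

Would the nitrogen stay protected? As a silyl carbamate or hydrobromide it would, but fresh reagent in dry solvent supplies little HBr, and Boc cleavage to tert-butyl bromide generates no net acid. I therefore cannot count on full protonation once the carbamate breaks down. Free piperidine should react with that much bromoethane within hours, so even a modest unprotonated fraction could matter.

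I would expect the desired piperidine phosphonic acid, plausibly mixed with its N-ethyl derivative and perhaps some N,N-diethyl quaternary salt, although I cannot predict the proportions. All would stay in water during the ether wash and survive freeze-drying. All also carry the phosphonate that binds hydroxyapatite, so the assay could give a believable number for a mixture.

Shortening the reaction risks incomplete deprotection, and separating these zwitterions would be tedious. Strong aqueous acid removes both protecting groups while keeping the amine protonated, and a simple piperidine phosphonate should tolerate it, assuming mine has no other sensitive groups.

N-ethylation is a real enough risk that I will change the route. I will reflux in 6 M HCl overnight, longer if ester remains, then evaporate and freeze-dry from water. Before the assay, I will use proton and phosphorus NMR with an internal standard to confirm that no ethyl signals remain and to establish the content by weight.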